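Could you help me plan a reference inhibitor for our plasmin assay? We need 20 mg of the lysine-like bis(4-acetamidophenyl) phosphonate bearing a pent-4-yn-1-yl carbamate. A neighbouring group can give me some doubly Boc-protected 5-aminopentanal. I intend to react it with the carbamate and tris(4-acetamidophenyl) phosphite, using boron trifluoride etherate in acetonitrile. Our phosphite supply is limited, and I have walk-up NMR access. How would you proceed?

Save your phosphite for now, because that aldehyde condenses in 5% yield at best. Plan around 5-azidopentanal, which gives about 60–70% with your partners.

Why double Boc fails is unsettled, so the gift merits a quick test. Stir a few milligrams with boron trifluoride etherate in acetonitrile, wash out the catalyst, and compare NMR spectra from before and after. Loss of Boc or the aldehyde signal means you should drop it. If it survives, condense both aldehydes identically on a small scale and keep the better one.

For the azide, heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours. Extract into ether and wash away inorganic azide before any dichloromethane, acid or copper. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature. These azides can explode, so use small quantities and a shield, and never distil.

Condense under your conditions for 16 hours at room temperature. Treat a portion with polymer-supported triphenylphosphine in THF for 72 hours, supply water and filter. Verify the alkyne and both esters, then reduce the balance for your standard.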